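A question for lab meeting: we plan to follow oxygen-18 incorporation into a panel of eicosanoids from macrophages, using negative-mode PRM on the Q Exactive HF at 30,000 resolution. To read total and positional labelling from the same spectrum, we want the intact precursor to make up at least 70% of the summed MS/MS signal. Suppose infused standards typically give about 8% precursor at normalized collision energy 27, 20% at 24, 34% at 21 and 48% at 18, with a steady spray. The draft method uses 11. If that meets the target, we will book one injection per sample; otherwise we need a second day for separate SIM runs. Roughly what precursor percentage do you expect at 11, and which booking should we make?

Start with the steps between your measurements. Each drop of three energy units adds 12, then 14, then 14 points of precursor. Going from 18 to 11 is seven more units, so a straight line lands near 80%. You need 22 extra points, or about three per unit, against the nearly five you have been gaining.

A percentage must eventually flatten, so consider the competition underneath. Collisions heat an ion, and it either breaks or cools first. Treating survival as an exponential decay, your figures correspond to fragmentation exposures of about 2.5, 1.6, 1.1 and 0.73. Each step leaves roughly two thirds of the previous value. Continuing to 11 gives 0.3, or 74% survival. This calculation treats the setting as a faithful measure of how much the ions are heated, all the way down. Is that safe? Ions must still be transferred and trapped at the lowest settings, so there is a risk that some fragmentation persists whatever number you enter. Data taken from 18 upward cannot test this.

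Deduction stops there. What limited measurements of lipid mediators on this instrument model suggest is that precursor and fragment shares often barely change below about 18. The location of that edge is empirical, and a minimum applied energy is only a candidate explanation. It need not hold for every analyte or carry over to other instruments.

For your method, it means the last seven units will probably buy almost nothing. You should retain plenty of fragments for locating the label, but too little precursor to meet your criterion for total labelling.

My estimate at 11 is about 50%, essentially what you have at 18, and I would reserve the second day for separate SIM runs. I am fairly confident in that booking. Alternating between 11 and 18 during one infusion will show directly whether the spectra differ.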